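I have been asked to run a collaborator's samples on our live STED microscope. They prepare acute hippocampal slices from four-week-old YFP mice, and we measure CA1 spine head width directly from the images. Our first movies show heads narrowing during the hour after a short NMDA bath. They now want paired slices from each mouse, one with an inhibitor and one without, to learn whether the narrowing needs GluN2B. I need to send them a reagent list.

First I must choose an antagonist that competes for the GluN2B glutamate site. I will request conantokin-G and use it at 2 µM, beginning 40 minutes ahead of the baseline and continuing through the last frame.

Ro 25-6981 would be the obvious purchase, but it inhibits through the amino-terminal domain and still lets agonist bind. Binding and the GluN2B tail drive shrinkage independently of ion flow, so heads could narrow normally with half the current gone. Better resolution would not rescue that misleading negative.

For each pair, I will image 30 minutes of baseline, give 20 µM NMDA for 3 minutes, and divide head width at 50–60 minutes by its baseline mean. Each mouse then contributes one peptide-minus-vehicle difference. Width changes proportionally less than volume, so I need sham movies to check noise and light damage.

Preserved width would implicate GluN2B-containing receptors, possibly including those with GluN2A. Since the peptide's selectivity is not fully established, I will suggest genetic confirmation.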